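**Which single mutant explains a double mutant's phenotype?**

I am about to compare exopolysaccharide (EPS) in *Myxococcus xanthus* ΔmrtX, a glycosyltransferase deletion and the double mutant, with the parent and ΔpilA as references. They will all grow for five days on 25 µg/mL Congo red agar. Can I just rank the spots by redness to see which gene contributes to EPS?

Your ranking could reflect dye tolerance. At that concentration, Congo red impairs growth of ΔmrtX more than the parent's, which can mimic EPS loss even though other stains detect none. Watch for the same sensitivity in your double mutant.

Spot all five strains on 50 µg/mL calcofluor white or 20 µg/mL trypan blue, plus plain agar. Check each strain against its own dye-free spot before looking at ultraviolet fluorescence or color. Wherever growth is comparable, classify staining as normal or weak relative to your references.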